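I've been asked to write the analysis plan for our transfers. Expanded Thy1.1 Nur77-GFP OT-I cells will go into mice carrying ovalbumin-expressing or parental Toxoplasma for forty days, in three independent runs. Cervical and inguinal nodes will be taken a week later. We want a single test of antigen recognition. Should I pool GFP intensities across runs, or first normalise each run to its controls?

Both options assume that the variable carries the information. It is a momentary reading of a marker, being asked to summarise a week in previously stimulated cells. A marker used that far from its familiar conditions may read alike in true positives and true negatives, and no rescaling can recover a contrast that was never recorded.

With these cells in this infection, day-seven GFP can do just that. I can't say whether culture, inflammation or decay is responsible. I can say that either analysis might return a tidy null and persuade us that the antigen goes unseen. Normalising to inguinal nodes would be no escape, as they can contain just as high a proportion of responders.

The plan therefore has to change at the bench. I'll ask for CellTrace Violet labelling between expansion and injection, because full dilution runs about fivefold higher with antigen even when GFP is flat. My primary variable will be 100 times the number of fully diluted Thy1.1 cells, divided by all Thy1.1 cells recovered.

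For each node type I'll estimate the ovalbumin mean minus the parental mean, with run as a block. About eleven mice per group over the three runs is a reasonable target for a gap near forty percentage points. GFP goes in as a secondary variable, interpreted only if it distinguishes the strains.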